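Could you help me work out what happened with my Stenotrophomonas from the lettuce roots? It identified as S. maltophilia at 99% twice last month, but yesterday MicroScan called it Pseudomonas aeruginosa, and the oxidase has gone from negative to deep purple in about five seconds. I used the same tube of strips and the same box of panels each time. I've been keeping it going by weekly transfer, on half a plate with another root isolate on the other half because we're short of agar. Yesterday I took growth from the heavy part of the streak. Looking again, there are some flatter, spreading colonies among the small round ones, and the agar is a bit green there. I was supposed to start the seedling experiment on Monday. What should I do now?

Your culture has almost certainly picked up a Pseudomonas, most likely from the other half of the plate. Flat, spreading colonies, green pigment and a fast oxidase all fit P. aeruginosa, and the heavy part of the streak would have given you a mixed inoculum. The small round colonies are probably your Stenotrophomonas.

If you have a frozen stock or a clean plate from last month, restart from that. Otherwise, begin the rescue today:

- Touch the tops of three or four small, well separated colonies far from the green area, and streak each on its own tryptic soy or blood agar plate. Incubate at 30 to 35°C for 24 to 48 hours.
- Restreak a single colony from each, since Pseudomonas can hide in an apparently clean one. Look for uniform colonies, no diffusing green pigment and your original negative oxidase. Under UV light, Pseudomonas often fluoresces, especially on King's B.
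- Run one panel with a purity plate, and compare the biotype number with last month's. A match supports it being your original strain.
- If Pseudomonas keeps overrunning it, plate tenfold dilutions in saline. You can also pick from close to an imipenem disc and restreak, as S. maltophilia is naturally resistant and most environmental P. aeruginosa are susceptible.

Allow four to six days. Go ahead on Monday only if you have a pure, confirmed culture, because Pseudomonas can strongly affect seedling growth. Otherwise, move it back a week and sow fresh seed so the plants are the right age. Check the neighbouring isolate too, and handle these plates at biosafety level 2, as both species are opportunistic pathogens.

Once it is clean, freeze several vials in 15 to 20% glycerol at minus 80°C and start each experiment from those. Small 60 mm plates will save agar without sharing. Keep the mixed plate sealed in the fridge until the rescue has worked.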